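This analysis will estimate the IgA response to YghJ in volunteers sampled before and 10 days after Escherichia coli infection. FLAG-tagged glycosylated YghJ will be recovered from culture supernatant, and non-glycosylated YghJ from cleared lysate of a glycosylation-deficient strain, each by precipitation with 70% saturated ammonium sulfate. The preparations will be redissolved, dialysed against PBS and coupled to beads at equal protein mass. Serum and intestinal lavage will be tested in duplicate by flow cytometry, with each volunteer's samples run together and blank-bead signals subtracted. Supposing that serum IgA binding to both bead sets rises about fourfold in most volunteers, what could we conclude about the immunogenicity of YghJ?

The step I'd look at hardest is what ends up on your beads. Ammonium sulfate at 70% saturation precipitates a large share of bacterial proteins, and dialysis removes the salt while retaining them. Although your YghJ carries a FLAG tag, nothing in the procedure uses it. The lysate preparation will therefore be a broad mixture of E. coli proteins, with YghJ probably a minority. The supernatant may be richer in YghJ, but can also contain other secreted proteins, flagellin and outer membrane vesicles carrying lipopolysaccharide.

For this to matter, contaminants need only account for a substantial part of the antibody binding, and that is likely here. The volunteers were infected with whole bacteria, and flagellin, outer membrane proteins and lipopolysaccharide can be strong IgA targets even when they contribute little mass. Antibodies to these could produce a fourfold rise with no YghJ response at all. Blank beads lack the contaminants, so subtracting them won't help, and agreement between the bead sets isn't reassuring because the preparations can share bacterial antigens.

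Coupling equal protein mass also won't give equal amounts of YghJ, since supernatant and lysate differ so much in composition. Similar or different signals on the two sets therefore cannot be attributed to glycosylation.

You could conclude that infection raised serum IgA against something in these E. coli preparations. YghJ may well contribute, but this result wouldn't establish its immunogenicity, and the same limit applies to lavage. I'd purify both forms on anti-FLAG resin, follow with size exclusion, and check purity by stained gel or mass spectrometry, as well as endotoxin, before coupling equal amounts. Include beads carrying mock preparations from strains lacking YghJ. A rise that persists on purified YghJ, is absent on mock beads and is blocked by soluble purified YghJ would support your claim.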